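A western blot is supposed to tell you how much of a protein your cells contain. RUFY1 has long and short forms, and one antibody obligingly gives bands at both sizes in HeLa extracts. But deplete RUFY1, and the lower band stays, because another protein runs there. Add the bands together and you overestimate RUFY1. Turning up at the predicted position is something that a stranger can do too.

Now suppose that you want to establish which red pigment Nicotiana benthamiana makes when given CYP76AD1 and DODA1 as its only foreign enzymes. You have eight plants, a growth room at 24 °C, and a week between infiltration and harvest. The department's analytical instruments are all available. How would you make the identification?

Before choosing a measurement, ask what else could give the same value. You might look for betanin at m/z 551, just as the blotter looks at the short form's size. But your enzymes make only betanidin, leaving the plant to attach the glucose. Attach it at position 6 instead of 5 and you have gomphrenin I, with the same mass and absorbance near 538 nm. That's our stranger, and you would count all of it as betanin. Notice that depletion won't rescue you this time, since both pigments depend on your transgenes.

On the little evidence we have, gomphrenin I is in fact the main betacyanin in such leaves, probably through a host glucosyltransferase's preference. So identify it by chromatography, with standards of both isomers. Use a C18 column and 2–22% acetonitrile in 0.1% formic acid over twenty minutes. Make sure that the standards come apart, and then see whose retention time your pigment shares.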